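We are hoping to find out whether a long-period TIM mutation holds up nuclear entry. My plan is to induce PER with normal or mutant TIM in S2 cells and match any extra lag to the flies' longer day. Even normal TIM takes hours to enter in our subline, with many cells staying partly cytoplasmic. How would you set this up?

Hold off on equating those delays. Supplementing importin α1 gives earlier, fuller entry in one subline like yours, but does not alter period in flies. Those cells may have little importin of their own, or the supplement may bypass a regulated step. Give your wild-type pair either full-length importin α1 or matched empty vector, and blind-score localization two, four and eight hours after induction. Should entry improve, test the mutant both ways and report sensitivity to importin dose. Should it stay the same, proceed with PER and TIM only.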